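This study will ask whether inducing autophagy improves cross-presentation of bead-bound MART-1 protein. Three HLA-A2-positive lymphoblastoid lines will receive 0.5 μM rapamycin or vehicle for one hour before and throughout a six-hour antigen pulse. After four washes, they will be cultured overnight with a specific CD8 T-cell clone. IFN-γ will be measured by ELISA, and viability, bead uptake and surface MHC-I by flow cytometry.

The natural first analysis compares bead responses with and without drug, expecting a rise. However, rapamycin can lower IFN-γ despite washing and normal cytometry, even when the antigen needs no processing. We will therefore plan for a decrease and give every condition a minimal-peptide arm, titrated to a similar, subsaturating response. Within each experiment and line, we will calculate R = drug response / vehicle response, then test D = ln(R for beads) − ln(R for peptide) against zero across experiments. Assuming suppression scales both arms equally, only a difference unexplained by uptake will be attributed to processing.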